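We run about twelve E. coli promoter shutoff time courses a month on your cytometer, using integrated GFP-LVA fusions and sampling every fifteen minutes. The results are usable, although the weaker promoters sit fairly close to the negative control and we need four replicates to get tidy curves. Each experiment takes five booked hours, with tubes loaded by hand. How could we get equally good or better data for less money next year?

The biggest saving is to stop booking the cytometer while the cultures grow. Run the time course at your bench, collect into a 96-well plate, and read everything in one session of perhaps one to two hours, ideally on a plate loader. That could cut your 60 monthly hours by more than half.

Fix each sample in 1 to 2% formaldehyde for 15 minutes, wash into PBS, and keep it cold and dark until the next day. Chloramphenicol alone won't stop LVA degradation. Compare fixed and live samples once, including your weakest promoter, because fixation can cost signal. If it does, try ice-cold PBS with chloramphenicol and read the same day.

Your weak promoters are probably dim because LVA removes much of the GFP from an already single-copy reporter. Try a stronger ribosome binding site or the milder ASV tag first, since even AAV can be too harsh at one copy. Tag performance varies between labs and ASV may be slow on GFP, so check that one rebuilt fusion still resolves a known shutoff. The fallback is untagged, fast-maturing GFP. With stable GFP, calculate promoter activity from the change in total fluorescence, correcting for growth. Better signal may let you drop to three biological replicates.

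If you only use population averages, integrated luxCDABE fusions in a plate reader could replace most bookings, with very low background and automatic sampling. Light output also depends on metabolism, so include a constitutive control. Pilot one strong and one weak promoter against your current curves before rebuilding the set.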